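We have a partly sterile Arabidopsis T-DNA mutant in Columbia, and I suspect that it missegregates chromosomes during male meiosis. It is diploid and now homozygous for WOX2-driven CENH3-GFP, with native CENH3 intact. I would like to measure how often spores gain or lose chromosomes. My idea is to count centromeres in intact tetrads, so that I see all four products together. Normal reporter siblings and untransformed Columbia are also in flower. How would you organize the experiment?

The main change I would make is to replace tetrads with late uninucleate microspores. Your reporter is not yet visible in tetrads. Each spore will probably still show a convincing green dot, but this is native autofluorescence, which fades only at the mid-uninucleate stage.

1. Locate the counting window yourself, because it may not hold everywhere and other groups report mixed outcomes. Image progressively older buds from normal reporter siblings and untransformed Columbia with fixed settings. Use the stage with clear centromeres in the former and no dot in the latter.
2. Pick expanded, vacuolate spores with one decondensed nucleus. Reject those showing doublets or a second nucleus, as counts become unreliable from the first pollen mitosis onward.
3. Record the full nuclear depth for at least 100 spores per genotype, in triplicate.
4. Compare mutant and sibling distributions. Six or more dots point to gain, and about ten suggest an unreduced spore. Expect roughly one normal spore in seven to fall short of five, probably through merged centromeres.
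5. Confirm any excess of low counts using meiosis II spreads, and inspect tetrads for micronuclei.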